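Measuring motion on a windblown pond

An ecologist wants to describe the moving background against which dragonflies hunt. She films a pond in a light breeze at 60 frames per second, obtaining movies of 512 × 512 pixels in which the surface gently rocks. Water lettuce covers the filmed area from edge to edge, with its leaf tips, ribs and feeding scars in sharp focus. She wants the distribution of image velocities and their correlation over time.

Kanade-Lucas-Tomasi tracking needs special settings when the image consists of bare ripples. Those look alike and change shape, so the tracker can jump between them. Such footage calls for a window near 129 × 129 pixels, one pyramid level and a forward-backward tolerance near 8 pixels.

Here, however, the camera sees leaves. Their tips and scars are distinct features that persist between frames, even though the water beneath them moves. The ordinary settings are appropriate. A very large window would blend the motions of separate plants, and a loose tolerance would admit poor matches.

First, create the tracker with the default window, three levels and a strict error limit:

```matlab
tracker = vision.PointTracker('BlockSize', [31 31], ...
    'NumPyramidLevels', 3, 'MaxBidirectionalError', 0.25);
```

Second, choose a 65-frame interval and detect minimum-eigenvalue features in its middle frame. Follow them forward for 32 frames, then restart from the same points and follow them backward for 32 frames. Join the halves and keep the points that remain valid throughout. Repeat with many seed frames to collect enough complete trajectories.

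Third, play the movie with the trajectories drawn over it. Confirm that points stay attached to the same leaf features, look for isolated velocity spikes, and record the fraction of tracks that survive.

Fourth, calculate v(t) = x(t+1) − x(t) for each coordinate, multiplying by 60 for pixels per second. Obtain fluctuations by subtracting the mean over all trajectories. Removing each trajectory's own mean would introduce negative correlation at long lags.

Finally, plot a histogram of the fluctuations and calculate their variance and kurtosis. For the autocorrelation, average the products of fluctuations separated by each lag within a track, pool over tracks, and divide by the variance. Report the survival fraction alongside these results, because excluding failed tracks tends to lower both variance and kurtosis.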